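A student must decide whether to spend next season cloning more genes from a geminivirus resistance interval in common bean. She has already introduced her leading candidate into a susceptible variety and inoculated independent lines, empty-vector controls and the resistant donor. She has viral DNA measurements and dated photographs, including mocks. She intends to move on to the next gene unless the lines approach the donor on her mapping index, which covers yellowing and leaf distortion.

Question 1. Why might her rule waste a season?

Answer. A single gene may lower virus tenfold and relieve one symptom while another persists. That symptom dominates the index, so she could abandon a working gene.

Question 2. How should she reassess the plants?

Answer. She should grade yellowing and distortion separately, blind, and compare each grade and viral load with the empty-vector controls.

Question 3. What would justify keeping the candidate?

Answer. Independent lines must repeatedly carry less virus and improve in at least one symptom. They need not match the donor.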